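After a few days at 4°C, a tube of purified protein pairs may contain plenty of single molecules. In some proteins the two forms slowly interconvert even in the cold, undoing the separation that produced them.

An hour with crude cell membranes can erase the effect of the inhibitor lomitapide, possibly because enzymes there degrade it. With both the protein and the drug, what gets tested is no longer what was prepared.

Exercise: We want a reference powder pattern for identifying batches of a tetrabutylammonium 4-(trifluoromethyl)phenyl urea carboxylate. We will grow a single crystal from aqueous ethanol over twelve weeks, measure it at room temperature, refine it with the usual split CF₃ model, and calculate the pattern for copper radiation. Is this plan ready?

Solution: The reference material stands for months without being identified again, and ongoing chemistry can substitute a product for the original. The vial matches the refrigerated tube or membrane mixture, and the salt matches the protein or drug. If it changes, our pattern will describe another substance, and good batches could be rejected.

The plan needs an identity check, because aryl CF₃ can become carboxylic acid over weeks in wet ethanol, at a rate still unknown. Before splitting fluorines, omit them and look for two peaks around a planar carbon. Test the mother liquor and washed crystals for a compound 23.998 Da lighter. If the crystals have converted, try rapid regrowth from fresh solid in dry solvent.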